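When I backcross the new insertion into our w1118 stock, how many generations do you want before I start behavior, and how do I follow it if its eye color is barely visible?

I'd do at least five generations, and six is a comfortable standard, taking about ten to twelve weeks at 25°C. That replaces about 98% of the unlinked background. DNA near the insertion lingers much longer, so go to ten if the phenotype is subtle. Pass the insertion through females, since males don't recombine, crossing five to ten virgin carriers to w1118 males each time. Use w1118 females in the first cross to bring in your stock's mitochondria.

Faint mini-white usually darkens with age, so hold the virgins for three to five days and compare them with age-matched w1118 on a white background. Check whether the construct also carries a fluorescent marker.

If you still can't score it confidently, use PCR. Set up eight to ten single-female crosses each generation, genotype the mothers once larvae appear, and keep the positive vials, which should be about half. Include a known carrier and w1118 as controls. If you know the insertion site, two flanking primers plus one inside the construct will also distinguish heterozygotes from homozygotes when you make the final stock.

For behavior, keep a noncarrier line from the last cross as your control. Because white itself affects vision and behavior, confirm any phenotype with a rescue or an independent line, and repeat a few backcrosses about once a year.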